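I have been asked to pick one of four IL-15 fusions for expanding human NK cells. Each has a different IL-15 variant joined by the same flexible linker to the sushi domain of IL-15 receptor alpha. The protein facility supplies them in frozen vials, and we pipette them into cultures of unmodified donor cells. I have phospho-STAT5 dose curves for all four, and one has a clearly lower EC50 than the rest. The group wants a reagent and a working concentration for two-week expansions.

A cytokine joined to part of its receptor makes me pause. When cells constitutively express a cytokine tethered to its own receptor, the best soluble ligand can make a nearly silent fusion while a weak one sustains growth. One untested explanation is that tight binding soon after synthesis sends the receptor for degradation. For that design I would cross an affinity series with several linkers and select on survival after cytokine withdrawal.

But these fusions come out of a vial. The NK cells do not make them, and their signaling beta and gamma chains reach the surface with no engineered ligand attached. This is soluble dosing, and my curves describe the very molecules I will use. I can go by potency, as follows.

First, I will check that the curves use molar concentrations and reach comparable plateaus, since a low EC50 is less useful if the maximum response is poor.

Second, I will take the most potent fully active fusion and estimate its EC90. With a Hill slope near one, that is about nine times the EC50.

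Third, I will seed cells from several donors at equal density with one third of that concentration, the concentration itself, and three times as much. Each donor also gets a well without cytokine and a well with our standard IL-15.

Fourth, I will refresh the medium and protein every two to three days, splitting as needed so that crowding does not limit growth.

Fifth, I will count viable CD56-positive, CD3-negative cells on days seven and fourteen. Fold expansion is that count, corrected for splits, divided by the starting count.

Finally, I will run our routine degranulation assay and recommend the lowest concentration that gives full expansion with normal function. Nothing here calls for weaker variants or new linkers.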